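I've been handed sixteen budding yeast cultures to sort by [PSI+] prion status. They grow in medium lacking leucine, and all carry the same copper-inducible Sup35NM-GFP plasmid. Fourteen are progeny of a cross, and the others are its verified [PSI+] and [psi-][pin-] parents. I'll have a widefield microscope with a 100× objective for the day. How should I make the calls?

The usual way is to read foci as prion and an even glow as none. That judges a protein by its attached label, which is risky when the label can break off and keep shining. Sup35NM-mCherry makes known [PSI+] strains look diffuse, probably because enough soluble fluorescent debris builds up to hide the aggregates.

These cultures carry the GFP fusion, however, and that one does reveal existing aggregates across different backgrounds and prion variants. The parents already give me both reference patterns with the identical construct. I have no reason to reclone anything or hunt for fragments.

I'll add 50 µM copper sulfate to all sixteen and image as soon as the positive parent has clear foci. I'll count cells with foci, keeping rings and rods separate, and score progeny that match the diffuse parent as [psi-].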